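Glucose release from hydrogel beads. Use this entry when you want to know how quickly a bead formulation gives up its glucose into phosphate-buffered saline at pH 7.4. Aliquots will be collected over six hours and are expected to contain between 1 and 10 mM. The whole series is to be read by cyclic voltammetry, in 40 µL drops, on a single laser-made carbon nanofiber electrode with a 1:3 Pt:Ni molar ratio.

A release curve measured without care between readings can flatten too early, suggesting that the beads are spent. This electrode loses oxidation current as it is reused in neutral solution, so late aliquots can read low. The loss occurs at 10 mM and may differ below that. The negative pulse before each scan does not prevent it, which makes step 5 the one that matters most. All potentials are versus Ag/AgCl.

1. Condition a new electrode by running steps 3 to 5 five times, each in fresh buffer. This lowers the background and makes the nickel peaks clearer.
2. Prepare buffer standards up to 4 mM and dilute stronger aliquots into that range, because the calibration is linear only to about there.
3. Add 40 µL and apply −0.9 V for 20 s without stirring. Platinum generates the local hydroxide that nickel needs to oxidize glucose.
4. Immediately scan from 0 to +0.8 V and back, starting with 50 mV/s. Oxidized nickel produces the glucose signal during this scan.
5. Leave the drop in place and hold at −0.2 V for 60 s, then replace it. This keeps the electrode usable better than holding at 0 or +0.2 V.
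6. Calculate R = |anodic current near +0.7 V / cathodic current near +0.5 V| and calibrate with standards on the same electrode. For very dilute aliquots, near or below the ratio's detection limit of about 0.3 mM, use anodic current alone, which is linear to about 0.5 mM.
7. Log both raw currents, because a steady ratio can hide a shrinking signal.
8. Run extract from glucose-free beads, alone and with known glucose, to check for interference.

Correct for dilution and build the release curve from runs in which every standard and aliquot received the hold.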